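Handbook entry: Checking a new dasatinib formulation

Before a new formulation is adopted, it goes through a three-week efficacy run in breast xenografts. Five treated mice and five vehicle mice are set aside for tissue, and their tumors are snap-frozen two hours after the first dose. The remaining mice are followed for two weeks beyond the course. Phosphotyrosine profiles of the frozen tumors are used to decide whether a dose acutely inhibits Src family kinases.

Tumor phosphorylation can reflect a prolonged dasatinib course for one to three weeks after it ends, so a low signal need not indicate recent inhibition. These tumors received only their first dose, and the ordinary acute reading holds.

1. Normalize to supernatant channel medians, which preserves broad decreases.
2. Calculate log2(treated / vehicle mean) within each model, because baselines vary.
3. Read a coordinated fall in Src family activation sites and substrates as that dose's effect, since no earlier exposure could have produced it.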